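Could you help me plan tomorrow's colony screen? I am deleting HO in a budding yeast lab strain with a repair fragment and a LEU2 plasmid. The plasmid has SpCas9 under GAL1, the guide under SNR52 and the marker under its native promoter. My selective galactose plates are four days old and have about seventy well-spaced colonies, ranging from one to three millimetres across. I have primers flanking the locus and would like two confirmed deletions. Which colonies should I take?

Take whichever isolated colonies are easiest to pick, including the big ones.

Size becomes a concern when the nuclease and guide each have their own copy of the GAL1 promoter. Those copies can recombine, giving vigorous colonies that are seldom edited. Your guide runs from SNR52, so your GAL1 promoter has no second copy on the plasmid to recombine with. Plasmids with a single copy also produce uneven colonies, and that unevenness is not known to predict editing.

Go ahead with an ordinary screen. Restreak about a dozen, and amplify across HO, making sure that both primers sit beyond the ends of the repair fragment. Run the parent alongside so that you can recognize the shorter deletion product. Sequence candidates that give that band cleanly, and screen another batch if you have fewer than two.

Then grow the confirmed clones without selection, identify isolates that have lost LEU2, and check that they grow like the starting strain before you freeze them.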